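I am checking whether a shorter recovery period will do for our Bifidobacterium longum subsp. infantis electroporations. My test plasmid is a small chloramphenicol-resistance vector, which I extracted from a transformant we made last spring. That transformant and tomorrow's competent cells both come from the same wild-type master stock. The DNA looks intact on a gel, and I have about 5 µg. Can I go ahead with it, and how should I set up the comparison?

A hasty verdict would reject this DNA just because it came from a bifidobacterium, and would have you replace a protected plasmid with an unprotected one. The real risk arises when the donor is a different strain with an unverified methylation pattern. Such DNA can transform worse than unmethylated plasmid, which makes dam⁻ dcm⁻ E. coli the safer source in that case.

Your donor and recipient share a master stock, so the vector already bears the recipient's own methylation. Go ahead with it.

Prepare one batch of cells and use 250 ng per 100 µL aliquot. After 15 minutes on ice, pulse every aliquot at your usual settings and add 0.9 mL of broth. Recover three anaerobically at 37°C for 2.5 hours and three for the shorter period, and include a no-DNA control. Select for two to three days, then calculate colonies ÷ (0.25 µg × fraction plated). Cells may divide during the longer recovery, so interpret small differences cautiously. Adopt the shorter period if it reliably gives enough colonies for your work.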